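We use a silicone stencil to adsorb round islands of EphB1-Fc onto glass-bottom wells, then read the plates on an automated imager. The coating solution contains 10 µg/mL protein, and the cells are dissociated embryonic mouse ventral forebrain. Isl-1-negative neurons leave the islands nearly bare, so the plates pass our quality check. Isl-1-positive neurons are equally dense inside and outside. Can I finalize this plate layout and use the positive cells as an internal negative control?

Not yet. Your quality check shows that the islands carry enough protein to repel interneurons. Holding striatal neurons in place can require considerably more, so your proposed control cells may detect the islands and still walk across them. That concern applies to islands just as it does to stripes.

1. Add wells coated at five times your present concentration. Use 50 µg/mL EphB1-Fc preclustered with 80 µg/mL fluorescent anti-human IgG. On the same plate, include 10 µg/mL with 30 µg/mL antibody. This is the essential change.
2. Make Fc-only islands for both conditions, matching the molarity and the antibody concentration. These reveal whether a heavy protein deposit collects cells by itself.
3. Adsorb for 30 minutes at 37°C, overlay with laminin and poly-L-lysine, seed around 750 cells/mm², and fix two days later.
4. Build an island mask from the antibody fluorescence. Have the software count somata by Isl-1 class and divide by the area inside or outside the mask. Area correction matters because islands may cover little of the well.
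5. Report D_inside/(D_inside + D_outside) for each class, using those densities. Adopt a coating that puts interneurons below 0.5 and striatal cells above it, with Fc wells close to 0.5.
6. If the positive cells remain uniform, add a channel for Src phosphorylated at tyrosine 418. Different intensities inside and outside suggest detection and support trying a heavier coating.
7. If they collect on the islands, track live cells to see whether they stop after entering. An endpoint image cannot separate arrest from attraction or adhesion.

These amounts are borrowed from stripe coatings and have not been well optimized even there. Your glass and stencil may deposit a different amount, so check a few additional concentrations before freezing the layout.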